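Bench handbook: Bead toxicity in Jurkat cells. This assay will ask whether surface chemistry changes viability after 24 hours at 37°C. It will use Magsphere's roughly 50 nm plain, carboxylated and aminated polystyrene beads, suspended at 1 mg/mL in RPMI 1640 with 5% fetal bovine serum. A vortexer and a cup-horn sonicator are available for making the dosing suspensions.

A quick comparison after sonicating everything could blame surface chemistry for an effect of clumping. In this medium, the cup-horn aggregates these aminated beads while leaving the other two mostly single.

1. Only vortex the aminated beads, because that keeps most of them separate.
2. Prepare them immediately before dosing, because they aggregate during incubation anyway, mainly into clusters below 100 nm by 24 hours.
3. Sonicate the plain and carboxylated beads, which tolerate it.
4. Size all three by light scattering at dosing and at 24 hours, and interpret viability alongside that drift.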